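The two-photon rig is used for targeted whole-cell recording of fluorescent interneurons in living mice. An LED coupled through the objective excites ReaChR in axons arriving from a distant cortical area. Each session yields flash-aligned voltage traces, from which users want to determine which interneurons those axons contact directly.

These EPSPs arise from illuminated terminals or from local neurons driven to fire.

1. Record onsets at about 20 mW, because strong light can release transmitter without spikes in vivo.
2. Apply 1 mM tetrodotoxin topically and confirm spike block by current injection. Slice doses may spare relays, and the convulsant 4-aminopyridine is unnecessary.
3. Flash again, counting persistent EPSPs as direct, since relays are now silent.
4. Derive a pre-drug latency cutoff, roughly 5 ms, for drug-free classification. Evidence across rigs is thin, so first check that your groups separate.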